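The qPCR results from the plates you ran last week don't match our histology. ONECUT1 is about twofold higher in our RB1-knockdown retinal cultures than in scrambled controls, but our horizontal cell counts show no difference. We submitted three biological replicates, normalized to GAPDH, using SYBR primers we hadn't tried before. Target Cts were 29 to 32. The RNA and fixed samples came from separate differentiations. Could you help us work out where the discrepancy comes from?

The likeliest explanation is that the two assays sampled different differentiations, since batch variation in retinal cultures can easily reach twofold. Both results could also be right. ONECUT1 is expressed in some progenitors and early cone precursors, so it can rise without any extra horizontal cells. If your cultures are human, RB1 loss can also produce dividing cone precursors that express horizontal markers, though a partial knockdown may not.

There are two technical possibilities as well. At Cts of 29 to 32, primer dimers or genomic DNA can contribute to a SYBR signal, and twofold is only one cycle. RB1 knockdown can also alter metabolism, so GAPDH may have shifted.

The quickest check is the existing run data. We'd want a single melt peak, technical replicates within about 0.3 cycles, and similar GAPDH Cts between groups at equal input. Any no-template and no-RT controls should be blank or at least five cycles later than the samples.

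If those pass, confirm the product size on a gel and check for 90 to 110% efficiency using a template rich in ONECUT1. Then rerun with more cDNA, two additional references such as TBP and RPLP0, and PROX1 and LHX1 as horizontal markers. Those cone precursors can express PROX1 too, so LHX1 may be more informative. If the primers fail, switch to a predesigned probe assay.

To settle it, split each of three differentiations between RNA and fixation on the same day, and co-stain ONECUT1 with Ki67 and OTX2. More double-positive cells would point to progenitors or cone precursors.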